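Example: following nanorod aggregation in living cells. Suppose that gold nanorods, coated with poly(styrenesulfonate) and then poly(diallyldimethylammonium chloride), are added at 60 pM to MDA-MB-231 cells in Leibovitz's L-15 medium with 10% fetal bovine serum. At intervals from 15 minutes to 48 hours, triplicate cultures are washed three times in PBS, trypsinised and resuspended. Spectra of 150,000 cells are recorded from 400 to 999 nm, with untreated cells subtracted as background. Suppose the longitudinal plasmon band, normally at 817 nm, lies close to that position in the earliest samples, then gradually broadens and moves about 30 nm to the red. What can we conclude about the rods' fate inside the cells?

Your spectrum comes from whichever rods stay with the cells, so it helps to follow them from the medium onwards. These cationic rods first acquire serum proteins, and some could clump and settle before uptake, giving you aggregates that the cells never made. The nearly unshifted early spectra argue against rapid clumping, and a serum coat usually stabilises such rods. Slow clumping is less likely but remains possible, and a spectrum of rods kept in complete medium for 48 hours would check it.

Washing then removes free rods, and trypsin removes much of the surface-bound material. Some will remain, but over hours endocytosis should make internal rods the main contributors. Anything exported or lost with dead cells goes unmeasured, and each sample mixes recent arrivals with older residents.

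Inside, rods pass into endosomes and lysosomes, where the higher refractive index could itself shift the band. At roughly 300 nm per index unit, a rise of 0.03 to 0.05 gives about 10 to 15 nm. That could be part of your shift, but it explains progressive broadening less well than coupling between neighbours at varied spacings and angles. Shortening or rounding of the rods would move the band to the blue.

You can reasonably conclude that the rods arrive largely dispersed and gradually cluster, most probably in endosomes and lysosomes, while largely keeping their shape. The 30 nm shift does not give a cluster size or imply fusion, and electron microscopy would be needed to confirm the compartment.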